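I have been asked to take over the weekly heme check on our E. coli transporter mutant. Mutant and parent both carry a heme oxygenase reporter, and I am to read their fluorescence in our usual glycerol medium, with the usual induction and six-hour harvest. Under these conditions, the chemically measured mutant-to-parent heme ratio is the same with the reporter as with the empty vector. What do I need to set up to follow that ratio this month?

This reporter destroys heme, and such a sensor can turn a mutant's excess into a deficit. If all our evidence came from cells carrying it, I would need chemical measurements on empty-vector cultures before saying anything about the gene. Leaving out inducer would not do, since uninduced cells still make oxygenase.

But that comparison is already covered. The ratios agree for this very mutant, and I am changing neither medium nor harvest time. I will grow the two reporter strains as usual and take the ratio from their fluorescence.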